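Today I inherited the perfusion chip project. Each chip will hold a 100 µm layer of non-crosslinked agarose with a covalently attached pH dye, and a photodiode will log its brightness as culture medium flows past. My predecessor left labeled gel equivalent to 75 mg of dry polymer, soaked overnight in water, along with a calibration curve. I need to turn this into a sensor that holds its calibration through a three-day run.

Before filling any chips, I must dissolve this batch completely in 10 mL DMSO, bring it out of solution with acetone and give the filtered solid a night in 100 mL acetone. DMSO disrupts the hydrogen bonds holding the gel together, which probably frees retained dye. I will then rinse with water and acetone and dry it for two days in the dark.

It is tempting to let perfusion do the cleaning, but even layers this thin take days to shed unreacted dye. After just one night in water, most of the signal could be unbound, and my photodiode would report its departure as a pH change.

Dark effluent would prove little, so I will book the confocal for fluorescence recovery after photobleaching. In a recast 1.5% test gel, several bleached 10 µm spots must show no rebound over 500 seconds, nor one over two hours. An unpurified scrap will be my positive control. Evidence for this cleanup covers few dyes, so I will check mine and repeat the treatment if brightness returns.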